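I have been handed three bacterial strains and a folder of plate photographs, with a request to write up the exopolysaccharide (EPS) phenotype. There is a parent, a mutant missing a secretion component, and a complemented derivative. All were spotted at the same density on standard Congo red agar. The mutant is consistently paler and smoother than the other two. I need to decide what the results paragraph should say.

My first impulse is to write "less EPS," but I cannot tell how well these cells grew. A secretion defect could weaken the envelope enough for routine Congo red to inhibit them, leaving less material to stain. The rescue does not help me choose, since it would restore resistance as well.

What I need most is a survival measurement. I will repeat the spots with a plain plate alongside, but crowding could hide deaths, so I will also plate tenfold dilutions on both media, three times over. CFU/mL with dye over CFU/mL without gives me plating efficiency, and parent over mutant gives fold sensitivity.

I also need another view of EPS. I will try separate soft agar plates with calcofluor white at 50 µg/mL and trypan blue at 20 µg/mL, checking for even growth and a faint EPS-negative control.

Poor survival with normal stains means I report dye sensitivity and no detectable EPS defect. Several weak stains at equal growth mean reduced EPS. I might find both defects. Until then, my paragraph can only describe appearance.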